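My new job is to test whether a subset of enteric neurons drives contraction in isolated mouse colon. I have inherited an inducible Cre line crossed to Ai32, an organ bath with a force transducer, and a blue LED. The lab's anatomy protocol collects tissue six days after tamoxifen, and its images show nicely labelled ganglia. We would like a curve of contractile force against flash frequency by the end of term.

Ordinarily I would keep the anatomy schedule and illuminate whatever glows, but enough protein to see may be far too little to trigger spikes. Induced Ai32 can need roughly three weeks to become functional, so that will be my minimum delay. I am borrowing this figure from one dorsal horn driver, and gut may differ. Before measuring force, I will record labelled neurons under the same illumination and score spikes per flash at 0.1, 2 and 10 Hz. Any rate they cannot follow stays off my curve, since it would reflect failed stimulation.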